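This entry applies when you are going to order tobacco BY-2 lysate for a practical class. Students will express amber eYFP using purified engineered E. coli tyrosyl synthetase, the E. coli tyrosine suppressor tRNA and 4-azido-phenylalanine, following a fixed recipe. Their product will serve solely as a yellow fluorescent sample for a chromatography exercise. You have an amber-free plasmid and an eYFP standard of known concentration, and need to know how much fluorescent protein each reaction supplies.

The product only has to fluoresce, so the quantity needed is the total output of the fixed recipe. In BY-2 lysate, this tRNA and analogue produce readthrough without added synthetase, which matters when someone credits the signal to the enzyme or assumes that the protein carries an azide. The class does neither. Every fluorescent molecule is useful however it was made, and an ordinary yield measurement answers the question.

1. Assemble replicate 50 µl reactions in a 96-well plate. Use the class recipe, so that the estimate carries over: 5 nM reporter plasmid, 50 nM tRNA template, 2 µM purified synthetase and 5 mM analogue, taken from a 100 mM stock in 20% DMSO.
2. Prepare template-free wells, because the lysate contributes some fluorescence that is not product.
3. Prepare wells with the amber-free plasmid. These show how well the lysate is expressing, and you can expect the complete amber reaction to come close to them.
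4. Incubate for 48 hours at 25 °C, 75% humidity and 500 rpm. Use the same conditions in class, since timing and shaking affect yield.
5. Dilute the eYFP standard in blank reaction mixture, so that standards and samples are read in the same surroundings.
6. Read at 485 nm excitation and 528 nm emission, and subtract the blank. If any samples exceed the linear range, dilute samples and standards alike, because saturated readings understate yield.
7. Convert the readings to concentrations with the standard curve, and multiply by the reaction volume to obtain protein per well. For your records, divide the complete signal by the amber-free signal and enter it as total suppression.
8. Divide the protein required for the whole class by the yield per well. Round up, add your usual allowance for handling losses, and order enough lysate for that many reactions.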